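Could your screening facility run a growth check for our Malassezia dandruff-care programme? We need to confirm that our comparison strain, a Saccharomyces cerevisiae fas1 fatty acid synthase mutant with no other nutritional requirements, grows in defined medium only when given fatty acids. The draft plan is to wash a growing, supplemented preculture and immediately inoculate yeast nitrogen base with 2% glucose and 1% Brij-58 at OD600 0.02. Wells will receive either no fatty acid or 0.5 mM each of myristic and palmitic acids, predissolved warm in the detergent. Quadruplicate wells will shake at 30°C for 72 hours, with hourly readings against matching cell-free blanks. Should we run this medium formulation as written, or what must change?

Fatty acid first reaches the assay inside the supplemented preculture. Washing removes the dissolved supply but leaves membrane lipids and storage droplets, so unsupplemented cells may divide once or twice. From OD600 0.02, that gives an early plateau below roughly 0.1, easily distinguished from sustained growth over 72 hours. A starvation step would add little and could reduce viability.

The detergent is the next possible source. Tween contains fatty acid esters that could feed the negative wells, but Brij-58 is a polyoxyethylene cetyl ether, with no ester to hydrolyse. Yeast nitrogen base and glucose supply no fatty acid either, and the standard formulation with ammonium sulfate covers this strain's remaining needs.

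The added acids must then stay available after cooling to 30°C. Brij-58 at 1% is about 9 mM, far above its critical micelle concentration and in roughly ninefold excess over total fatty acid. As growth acidifies the medium, the acids will be protonated, but should remain in micelles, which also limit free concentration and loss to plastic. Matching blanks account for modest background haze.

Once taken up, myristate and palmitate must provide longer and unsaturated chains. The elongases and Ole1 desaturase remain intact in a fas1 mutant, and shaking supplies the oxygen for desaturation, so oleate is unnecessary. At readout, evaporation and nonlinear absorbance could distort final densities, but hardly enough to confuse a grown culture with an arrested inoculum.

Run the formulation as written. Sustained growth with fatty acids, against at most a small early rise without them, is very likely and would confirm the requirement.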